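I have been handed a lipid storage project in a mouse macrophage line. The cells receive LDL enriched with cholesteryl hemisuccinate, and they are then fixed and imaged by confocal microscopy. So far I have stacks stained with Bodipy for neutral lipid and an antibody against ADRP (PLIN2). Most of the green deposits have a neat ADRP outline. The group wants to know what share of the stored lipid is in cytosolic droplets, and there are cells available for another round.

My first impulse is to count the outlines, but after this loading ADRP can encircle lipid that other evidence places in endolysosomes. I could misassign most of the lipid. I need to test those very structures for a lysosomal membrane.

1. I will load cells for 24 to 48 hours, adding acetylated LDL as a true droplet control and native LDL as a baseline. Serum stays in, or native LDL will load heavily too. The hemiester is toxic, so I will monitor viability.
2. I will stain LAMP-2, ADRP and Bodipy together.
3. I will draw intensity profiles across deposits in single confocal slices, with a ring threshold that leaves acetylated LDL droplets negative. LAMP-2 peaks on both sides of a Bodipy core mean an endolysosome, however good the ADRP looks.
4. I will accept a droplet only if it has ADRP and no LAMP-2 ring. For each cell, I will divide each class's summed volume by total Bodipy volume, listing double-positive and unresolved structures separately.

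Then I want independent support. Electron microscopy should show a bilayer around dense contents for endolysosomes and a monolayer for droplets. By mass spectrometry, unprocessed cholesteryl esters should stay rich in linoleate like my input LDL, whereas re-esterification favors oleate. A 96-hour chase without particles should substantially deplete droplets and leave trapped lipid behind. Trapped deposits tend to be larger, but size is only a clue.

Until then, my stacks show "ADRP-decorated neutral lipid structures" of unassigned compartment, with endolysosomes likely.

The evidence rests on one cell line, one hemiester at high doses and separate stains, so nobody can tell me from it how many structures carry both markers. Other labs' results are mixed, and this may not hold in our cells. My triple stain is how I will check.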